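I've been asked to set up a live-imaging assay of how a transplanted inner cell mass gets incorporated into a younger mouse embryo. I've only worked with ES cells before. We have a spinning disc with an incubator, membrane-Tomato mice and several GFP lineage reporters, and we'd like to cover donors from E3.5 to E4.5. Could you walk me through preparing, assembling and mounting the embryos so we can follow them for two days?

I'd aggregate one isolated ICM with one zona-free 8-cell host in a microwell and image it there. Use donors carrying membrane-Tomato and Pdgfra-H2B-GFP, if you have it, with unlabelled hosts. Older ICMs develop primitive endoderm on one face, and you'll need to see that layer to orient them. Stagger matings so E2.5 hosts coincide with E3.5 or E4.5 donors, and collect the latter early, before they attach firmly.

Flush into M2 and practise mouth pipetting on spares. Remove zonae in acid Tyrode's, washing as soon as they dissolve. For immunosurgery, give donors about 30 minutes in 20% anti-mouse serum at 37°C, wash three times, then give 15 to 30 minutes in 20% guinea pig complement. Titrate each batch. Strip the lysed trophectoderm with a pipette barely wider than the ICM. Collapsed or torn E4.5 donors can admit antibody, so dissect those with needles.

If the endoderm has sorted into a layer, place that face against the host, because endoderm facing outward stays on the surface where trophectoderm should be. Under a fluorescence stereoscope, turn the GFP side towards the blastomeres in M2 with 300 µg/ml phytohaemagglutinin, nudge until they stick, then rinse. This suits E3.5 donors cultured for a day, but is less certain for freshly flushed E4.5 ones, so check those for surface GFP after aggregation. E3.5 ICMs need no orienting.

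Use glass-bottomed microwell dishes, or cast thin agarose wells about 150 to 200 µm across on glass, checking your working distance. Cover with KSOM plus amino acids under embryo-tested oil and equilibrate overnight. Settle each pair in contact, one per well, and recheck orientation. If early pairs won't stick, a few minutes in phytohaemagglutinin helps. Avoid squeezing them, because they need room to expand.

Image at 37°C with humidified 5% CO2, and 5% oxygen if available. Start with a 25x to 40x silicone objective, or water with automatic replenishment, taking 3 µm steps through 120 µm every 15 minutes. Use low power and 50 to 150 ms exposures, and avoid 405 nm. Start promptly with gentle stage movements, because much of the enclosure happens in the first several hours.

Pilot with E3.5 donors, keeping unilluminated aggregates on the stage and others in the incubator to separate light damage from chamber problems. If imaged embryos lag, lengthen the interval to 30 minutes. Finally, fix them individually and stain for SOX2, GATA4 and CDX2 to match fates to movies.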